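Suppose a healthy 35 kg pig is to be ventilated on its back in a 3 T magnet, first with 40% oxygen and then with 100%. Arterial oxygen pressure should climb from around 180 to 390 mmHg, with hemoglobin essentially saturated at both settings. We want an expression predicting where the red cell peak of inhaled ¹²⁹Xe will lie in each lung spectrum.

Pressure doubles here while saturation barely changes, so a saturation formula predicts no movement. Yet the pig's peak falls from about 209 to 207 ppm, opposite in direction to human blood, for reasons still unsettled.

Each measured position is a true shift plus a shared reference error. Subtracting therefore cancels that error: S = δ(red cell) − δ(membrane). With the membrane steady near 197 ppm, S goes from 12 to 10 ppm.

Return to 40% and check that S recovers. If so, fit your expression against measured arterial pressure, and match inspired oxygen in other comparisons.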